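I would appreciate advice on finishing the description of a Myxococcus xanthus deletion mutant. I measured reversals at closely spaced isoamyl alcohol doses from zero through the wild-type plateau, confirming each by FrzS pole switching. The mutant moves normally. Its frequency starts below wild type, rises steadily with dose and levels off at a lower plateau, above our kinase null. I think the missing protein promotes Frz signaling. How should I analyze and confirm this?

Your reading fits, and the ordinary analysis will do. Low reversal rates mislead when a strain has lost an inhibitor and strong stimulation apparently pushes it into excess signaling. Such a strain reverses more than wild type at low doses and then collapses. Yours starts below wild type and climbs to a plateau without falling, so you have no reason to build double mutants to look for rescue by weaker signaling.

Calculate verified reversals divided by tracked time for each strain and dose. Fit a saturating curve with a baseline to the mutant and wild-type data, and report the baseline, plateau and half-maximal dose, estimating uncertainty from independent cultures. Plot the kinase null alongside to show how much response remains.

Next, restore the gene at close to native expression and repeat the measurements. Recovery of the wild-type curve would tie the defect to your deletion. You can then describe the protein as a positive contributor to reversals that is not essential for them. Showing that it acts directly on Frz proteins would take further work.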